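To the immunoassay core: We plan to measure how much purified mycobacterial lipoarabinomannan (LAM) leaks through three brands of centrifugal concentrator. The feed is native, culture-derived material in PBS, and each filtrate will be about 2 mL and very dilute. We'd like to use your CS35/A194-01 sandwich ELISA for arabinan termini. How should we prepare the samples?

You'll be seeking traces through a single structural feature, so its chemical state matters. When that feature is altered, material can be present and go unrecognised. Mosquito guts full of malaria parasites can appear empty after fixation, probably because the fixative changes the antibody's binding site.

LAM arrives already modified, with succinate on many termini. A faintly positive filtrate could read blank, making a leaky membrane look tight.

We recommend mild alkaline deacylation, which brings saturation in this assay down about 8- to 10-fold in concentration, probably by clearing those termini. Losing the anchor lipids would hurt direct coating, but our capture format suffers no net penalty.

Treat only after filtration, since deacylation could change what passes through. Mix filtrates, feed and standards with equal volumes of 0.5 N NaOH, start with two hours at 37 °C, neutralise with equimolar acid and desalt. Include buffer blanks and a low spike, both treated and untreated, so that we can measure the detection limit and see whether the gain outweighs dilution and handling losses.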